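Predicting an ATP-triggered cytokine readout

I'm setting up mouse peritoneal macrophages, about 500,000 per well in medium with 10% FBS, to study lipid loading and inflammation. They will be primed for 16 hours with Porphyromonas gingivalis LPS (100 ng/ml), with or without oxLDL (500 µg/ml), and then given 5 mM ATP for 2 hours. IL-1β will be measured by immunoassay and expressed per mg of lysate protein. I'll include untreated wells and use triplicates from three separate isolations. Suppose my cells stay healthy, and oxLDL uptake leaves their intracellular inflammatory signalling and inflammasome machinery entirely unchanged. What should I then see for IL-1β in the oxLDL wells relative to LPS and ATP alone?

I picture the macrophage during the first minutes of priming. Its machinery is intact, but it responds only to LPS that reaches its surface receptors, helped by LPS-binding protein and CD14. In the oxLDL wells, that LPS is surrounded by a 5,000-fold mass excess of lipoprotein. Lipoproteins sequester LPS, and oxidised phospholipids interfere with its delivery to CD14 and Toll-like receptors.

Is that enough to matter? The FBS already supplies some lipoprotein, but 500 µg/ml is a large addition, and P. gingivalis LPS is a relatively weak stimulus, unlikely to have much margin at 100 ng/ml. Over 16 hours, the cell therefore probably receives less stimulation and accumulates less pro-IL-1β. When ATP arrives, potassium leaves within minutes and the inflammasome can assemble, but there is less precursor to cleave during those two hours. Dividing by lysate protein won't correct that.

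I also wonder whether oxLDL could supply enough priming itself to compensate. It can stimulate macrophages, but usually weakly, so I doubt it would replace what is lost.

I would expect lower IL-1β with oxLDL than with LPS and ATP alone, possibly much lower, even with intracellular signalling entirely unchanged. The cells would simply be less primed, so the drop would not demonstrate suppression by lipid loading. I would load with oxLDL first, wash thoroughly, then prime in fresh medium, comparing this with co-incubation and measuring pro-IL-1β before ATP. Under your assumption, washing should bring IL-1β back towards the control level.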